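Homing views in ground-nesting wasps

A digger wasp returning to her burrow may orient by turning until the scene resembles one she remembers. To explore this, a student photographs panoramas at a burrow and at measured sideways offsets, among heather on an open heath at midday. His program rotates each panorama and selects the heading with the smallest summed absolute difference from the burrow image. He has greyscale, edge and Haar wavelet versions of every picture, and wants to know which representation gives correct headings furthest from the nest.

The usual approach ranks each representation against untouched greyscale, but a bright sky handicaps that reference. Heather against sky produces such large differences that the match probably follows nearby silhouettes, which move most as the camera moves. Edges and wavelet details turn uniform sky into zeros, so their apparent advantage mixes feature extraction with sky removal.

To separate the two, choose a sky threshold from the intensity histogram and inspect the mask, making sure it spares pale sand. Set sky to zero in both the burrow image and the offset images, leaving other intensities unchanged. Confirm that this lowers sky-to-heather contrast. Make these pixels the main baseline, with raw greyscale reported alongside.

At 0.5, 1, 2 and 4°/px, find the offset where 10% of locations give errors above 22.5°. Around 1°/px, adjusted pixels can rise from roughly last to equal edges and surpass wavelets. Any wavelet advantage is likeliest at the finest resolution, where distant detail survives. Evidence across habitats is thin, so measure the ranking on the heath, and credit only representations that beat the adjusted baseline.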